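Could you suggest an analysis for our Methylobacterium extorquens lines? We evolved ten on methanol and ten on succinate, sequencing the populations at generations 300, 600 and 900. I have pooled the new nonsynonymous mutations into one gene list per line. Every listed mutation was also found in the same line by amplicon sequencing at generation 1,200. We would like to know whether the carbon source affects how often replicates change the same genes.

Use the standard Jaccard comparison on your lists as they stand. Pooled lists can understate parallelism when they contain mutations seen at just one time point, and then need analysing with and without them. All of yours were found again at generation 1,200, so there are none to remove.

For each pair of lines on the same substrate, divide shared genes by total distinct genes. Take the difference between the two substrate means, and test it by permuting substrate labels across the twenty lines. Report that difference alongside its P value.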